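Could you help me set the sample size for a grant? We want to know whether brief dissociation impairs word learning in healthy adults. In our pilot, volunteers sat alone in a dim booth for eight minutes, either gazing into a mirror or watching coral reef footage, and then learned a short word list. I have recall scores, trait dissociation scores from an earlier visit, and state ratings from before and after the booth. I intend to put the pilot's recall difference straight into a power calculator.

Hold off on that calculation, because your reef group may have dissociated too. Passive viewing alone in dim light can raise depersonalization/derealization (DPDR) in people with average or high trait dissociation. Your pilot probably compares a stronger induction with a milder one.

First, fit DPDR as condition × time × trait, with a random intercept per person. Estimate the reef group's own change at the trait mean and one standard deviation either side.

Next, pilot a reading control in the same booth, with the same lighting and duration. Display a neutral factual article and say, "Please read this article until I ask you to stop." Score DPDR and absorption separately at baseline, after the booth, and after recall. Reading can raise absorption, and its support is still limited, so confirm that DPDR stays level.

Then size the study for mirror against reading. For 80% power at a two-sided alpha of .05, you need about 16/d² people per group, where d is the smallest standardized recall difference worth detecting. If a video control halved d, keeping it would quadruple the sample you need.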